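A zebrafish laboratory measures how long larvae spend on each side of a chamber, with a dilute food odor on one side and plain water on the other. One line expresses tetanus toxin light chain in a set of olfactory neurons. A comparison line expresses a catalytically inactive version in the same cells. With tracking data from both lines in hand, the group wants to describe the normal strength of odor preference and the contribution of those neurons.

Each score arises from the fish's normal preference, altered by any effect of expressing a foreign protein and, with active toxin, by synaptic block.

**1. Does either line establish normal preference?**

Neither does, because both express the protein. In flies, inactive toxin can weaken attraction to a level between those of non-expressing and silenced animals. That evidence does not establish the same effect in fish, so the laboratory must check directly.

**2. How should it check?**

It should test background-matched fish expressing neither toxin alongside both lines, at the same odor concentration. Preference is (odor time − water time)/total time, with independent chambers as replicates. Calling the non-expressing, inactive and active means B, I and T, it should estimate every pairwise difference with Tukey confidence intervals.

**3. What should the report say?**

Normal preference is B. The total deficit, B − T, divides into loss without cleavage, B − I, and additional loss from synaptic block, I − T, provided expression is comparable. Without B, the report must say that normal preference was not measured and could be higher than I.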